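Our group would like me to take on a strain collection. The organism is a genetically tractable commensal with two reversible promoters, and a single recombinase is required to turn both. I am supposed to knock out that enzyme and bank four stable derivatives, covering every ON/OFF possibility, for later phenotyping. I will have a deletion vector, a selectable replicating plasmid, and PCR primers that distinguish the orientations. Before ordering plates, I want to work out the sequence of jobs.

A locked strain arises when a cell loses its recombinase and passes its current orientations to all its descendants. My collection will therefore contain only the states caught at that point. In Bacteroides fragilis YCH46, knocking out BF2766 can catch just one of four, although one promoter is close to evenly divided. I cannot assume that my organism matches it, but if so, a single knockout could leave me three strains short.

My first job is to build several lineages separately and genotype a few mutants apiece. I will do that even if the wild type looks balanced. A complete set means I can keep those mutants. Lineages that are uniform but unlike each other call for more lineages to collect common states. Identical lineages, or a missing rare state, call for a period of renewed flipping. A temporary plasmid copy of the gene delivers all four in YCH46, so I would try it, without presuming it better than the alternatives.

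I would move the gene into one confirmed knockout on the nonintegrating plasmid and maintain selection. PCR should then show each promoter in both directions, and otherwise I would try more passages. Next I would grow several independent cultures through antibiotic-free passages, plate them, and genotype about 30 colonies that have become sensitive.

For an absent state, I would run quantitative PCR on those cultures and take the product of its two orientation frequencies as a rough p. The number of independent clones for a 95% chance is ln(0.05)/ln(1 − p), so a state at 1% needs about 300. Should it never emerge, or the plasmid refuse to leave, I would attempt allelic exchange.

Finally, I will restreak each keeper, prove that plasmid and gene are absent, recheck orientations after passage, and measure transcripts from both loci. Today I will set up the separate matings.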